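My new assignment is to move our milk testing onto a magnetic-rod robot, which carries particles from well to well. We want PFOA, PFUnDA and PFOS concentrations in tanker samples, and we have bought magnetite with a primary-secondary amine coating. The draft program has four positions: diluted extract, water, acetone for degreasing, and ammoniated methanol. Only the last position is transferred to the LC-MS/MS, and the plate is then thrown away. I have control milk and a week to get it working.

I must collect the acetone well as the product. Moving these particles by robot does not change their chemistry, and acetone strips long-chain PFAS from them in about 30 seconds without base. The draft copies the logic of a weak anion-exchange cartridge and would probably throw most of the analyte away. Fat has to come out before loading instead.

1. I will add isotope-labelled standards to 2 g of milk, then extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. After centrifuging, I will hold the supernatant at −20 °C for an hour and filter off fat and protein.
3. I will dilute 1 mL twentyfold with water and set it to pH 6, since the coating loses its positive charge near pH 8.
4. I will mix in 20 mg of particles for ten minutes and collect them magnetically, using vessels large enough for this volume. Extra sorbent or time can reduce recovery.
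5. The particles then get 30 seconds of sonication in 2 mL of acetone, off the deck if necessary. Longer brings no dependable benefit.
6. With the particles removed, I will evaporate almost to dryness under nitrogen and redissolve in 200 µL of methanol. Plates, seals and vials must be free of fluoropolymers.

Support for this comes from one laboratory's particles, and I cannot assume that robot mixing equals sonication. I will therefore run blanks and spiked and unspiked milk first, measuring every well, including a final ammoniated methanol one. In that run the labelled standards go in after elution, because earlier addition would conceal losses. Each well's absolute recovery is 100 × (amount found − unspiked amount) / amount added, allowing for the aliquot.

For routine use I want corrected recoveries of 70–120% and relative standard deviations under 20%. Short-chain PFAS and neutral precursors would need their own testing.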